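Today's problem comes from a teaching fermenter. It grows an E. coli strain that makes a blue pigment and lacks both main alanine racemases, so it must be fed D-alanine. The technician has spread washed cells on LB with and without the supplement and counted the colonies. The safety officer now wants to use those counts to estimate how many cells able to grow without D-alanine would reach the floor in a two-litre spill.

Before you multiply, ask which mutants could form a colony. Those with flimsy walls probably burst on LB, so your spill estimate could be around tenfold low. That figure rests on few strains, so measure your own. Spread the same washed cultures on LB and on osmoprotective brain-heart infusion agar containing 100 g/L sucrose and 5 mM magnesium sulfate, each with and without D-alanine. Count until numbers stop rising, and confirm colonies on the selective agar they came from. Divide by viable cells plated, then multiply the higher frequency by the number of cells spilled.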